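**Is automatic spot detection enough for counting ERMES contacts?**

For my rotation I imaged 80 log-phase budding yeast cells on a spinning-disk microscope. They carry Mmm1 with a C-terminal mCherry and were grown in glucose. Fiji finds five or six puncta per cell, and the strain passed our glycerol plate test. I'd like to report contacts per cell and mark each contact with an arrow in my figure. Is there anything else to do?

Yes, each arrow needs evidence of a mitochondrion. Expect roughly every fourth cell with that kind of Mmm1 fusion to have puncta that sit apart from mitochondria and lack detectable ERMES partners. Your plate test and plausible count would both miss them.

Reimage using tagged Mdm12 or Mdm34 plus a matrix marker. Alternatively, add the marker to your strain and accept only puncta adjoining mitochondria in single slices, ideally backed by a second subunit. Give the shares of rejected puncta and affected cells, since the rate is uncertain outside W303. Until then, caption them "Mmm1 foci".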